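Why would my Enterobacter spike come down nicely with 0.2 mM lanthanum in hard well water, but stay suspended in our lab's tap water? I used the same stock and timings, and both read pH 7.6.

My best bet is that your tap water has less alkalinity. Lanthanum probably brings cells down by forming a carbonate-rich precipitate that sweeps them up, and hard well water usually has plenty of bicarbonate. Two waters can both read pH 7.6 yet differ greatly in alkalinity, so adjusting the pH alone is unlikely to help. Dissolve sodium bicarbonate to 20 mM (1.68 g/L) before adding the lanthanum. How much capture improves depends on the species, so check it with your Enterobacter.

The next possibility is too little calcium and magnesium, which help cells and fine particles aggregate, especially if your building has a softener. About 1 mM calcium chloride would replace them. Less likely is polyphosphate corrosion inhibitor, which can tie up lanthanum and keep particles dispersed, and calls for a higher dose.

To tell these apart, run five spiked bottles: tap water as usual, tap with bicarbonate, tap with calcium, tap with 0.5 mM lanthanum, and well water. Don't autoclave the water, as that can hide the problem. Check the pH after dosing, then compare the target in the sediment and supernatant. If the bottom tenth holds only about 10% of the total, nothing was concentrated. Dechlorinate with thiosulfate before spiking, since chlorine can damage the cells and distort recovery.

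If you get a haze that won't settle, spin it at 4,000 × g for 15 minutes. If no treatment works, tap water should go easily through a 0.22 µm membrane, which you can extract directly.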